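Slow electrical stimulation of brain slices is used to compare how well young adult and old rats can weaken their synapses. That ability appears gradually after slicing, and later in old tissue. Test at four hours and you find a large deficit, most of which is gone by six.

Cell culturists meet something similar when growing dendritic immune cells from marrow. The standard one-week harvest catches the output of one progenitor and misses another, which peaks after two weeks, probably delayed by intermediate stages. In each case, speed gets mistaken for capacity.

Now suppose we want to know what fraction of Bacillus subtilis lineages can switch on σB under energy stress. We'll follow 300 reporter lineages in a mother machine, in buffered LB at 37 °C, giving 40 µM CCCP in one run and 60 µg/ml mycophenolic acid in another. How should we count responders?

A yes-or-no count hides a deadline, and whoever is still on the way gets counted as a no. Our counterparts of the old slices and late progenitors are the cells in mycophenolic acid. Count within an hour, and we invent a large unresponsive population.

You have to know these particular speeds. CCCP reaches half-maximal signal in about 20 minutes, transiently. Mycophenolic acid takes about 190 and stays high, its delay probably reflecting indirect action. So count CCCP responders at their brief peak. For mycophenolic acid, image every 10 minutes for at least 10 hours, find where mean induction stays above 90%, and judge each lineage from four to six plateau frames against its own baseline.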